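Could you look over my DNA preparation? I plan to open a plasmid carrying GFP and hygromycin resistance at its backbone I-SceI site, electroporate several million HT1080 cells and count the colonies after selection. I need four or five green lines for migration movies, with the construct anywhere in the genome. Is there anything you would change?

Your preparation suits the job. Cutting beforehand is costly when targeting HPRT in electroporated HT1080 cells, where it leaves about a third of the colonies obtained with circular donor plus I-SceI plasmid, and hardly any targeted ones. But any integration site will serve you, and linear DNA readily supplies a handful of random integrants. Digest the plasmid, purify it, electroporate and select in hygromycin as planned. Pick a dozen or so colonies and keep the five with the steadiest, most even fluorescence.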